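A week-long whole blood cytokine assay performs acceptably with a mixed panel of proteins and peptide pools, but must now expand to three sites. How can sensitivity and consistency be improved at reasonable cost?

The best investment is to make the stimulation plates centrally and measure all supernatants in one laboratory, leaving the sites only to dilute blood, incubate and harvest.

- Prepare plates from single antigen and medium lots, ship them on dry ice and store them at -80°C, after checking that the proteins tolerate freezing. Include medium, matched DMSO, a recall antigen in each format and PHA.
- Standardise the heparin tubes, dilution and harvest day. Keep blood at room temperature and set it up within a common limit, ideally four to six hours.
- Use triplicates, humidified incubators and PBS in the outer wells, since evaporation matters over a week.
- For sensitivity, compare 1 in 5 with 1 in 10 blood and titrate each antigen, starting near 5 µg/mL for proteins and 1 µg/mL per peptide. Check proteins for endotoxin, which raises background.

  If a peptide pool is weak, try the corresponding protein, since peptides may degrade over a week in blood. Not every lab has this problem, so compare them in sensitised and unexposed donors before switching.
- Run each participant's visits on the same ELISA plate, with high and low pooled supernatant controls.

If weak responses remain marginal, pilot IL-7 at about 5 ng/mL with matched negative wells, or measure IP-10. Adopt either only if separation from background improves for both proteins and peptides, as the assay already works.

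Before enrolment, split blood from three to five donors across the sites with matched delays. Repeat this periodically, and track each site's control values to catch drift early.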